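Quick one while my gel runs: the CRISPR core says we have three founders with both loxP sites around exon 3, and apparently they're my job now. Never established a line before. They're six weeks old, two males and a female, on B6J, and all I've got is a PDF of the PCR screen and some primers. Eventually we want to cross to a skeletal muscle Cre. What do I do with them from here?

Breed each founder to wild-type B6J, never to each other or straight to Cre. Founders are often mosaic, and their two loxP sites may sit on different chromosomes, so the offspring are the real test.

1. Ask the core for the donor design, expected band sizes, any sequencing and founder DNA as a positive control. Check that your animal protocol covers the line.
2. At seven to eight weeks, give each male two females and pair the female with one male.
3. Screen about 20 pups per founder for both sites. Pups with both inherited them on one chromosome. If the sites always separate, drop that founder.
4. Sequence positive pups across both loxP sites, exon 3 with its splice sites and beyond the homology arms, and check donor copy number by ddPCR, since tandem insertions can fool ordinary PCR.
5. Backcross verified carriers once more, keeping each founder's line separate. Pick one, keep a backup and freeze sperm.
6. Intercross without Cre to confirm that homozygotes are healthy, make up about a quarter of weanlings and match wild-type littermates for the protein in muscle, inducing it if it's scarce at rest. Most floxed alleles pass, but an insertion can disrupt splicing or transcription and leave your controls already deficient.
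7. Cross to Cre, then mate flox/+ Cre-positive mice to flox/flox. A quarter will be knockouts and a quarter flox/flox controls.

HSA-Cre (ACTA1) is the usual choice, as MCK-Cre also deletes in heart. Use tamoxifen-inducible HSA-MerCreMer for adult deletion. Allow about a year to your first cohort, and keep the founders until transmission is confirmed.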